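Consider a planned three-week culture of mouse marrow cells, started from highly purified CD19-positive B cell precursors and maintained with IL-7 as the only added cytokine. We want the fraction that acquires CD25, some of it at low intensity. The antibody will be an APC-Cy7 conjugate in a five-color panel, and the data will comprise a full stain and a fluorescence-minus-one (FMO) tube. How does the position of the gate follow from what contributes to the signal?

A stained cell's signal is autofluorescence plus spillover plus specific binding plus nonspecific binding. The FMO contains only the first two terms, so it marks the negative boundary when the last is small. That condition can fail in long-term IL-3 marrow cultures, where mast cells can bind antibodies nonspecifically and a matched isotype tube is needed. Committed B cell precursors in IL-7 alone do not produce mast cells, so that contribution is absent here. Set the gate at the upper edge of the FMO and count the cells above it.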